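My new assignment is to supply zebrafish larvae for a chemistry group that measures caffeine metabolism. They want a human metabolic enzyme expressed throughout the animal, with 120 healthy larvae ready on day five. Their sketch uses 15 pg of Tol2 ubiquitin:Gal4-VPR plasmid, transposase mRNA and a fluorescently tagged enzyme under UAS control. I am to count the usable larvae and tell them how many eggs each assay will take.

Before counting eggs, I have to change that driver. Sustained, body-wide Gal4-VPR at this dose should kill practically the whole batch before the assay. Scaling up would leave me a few survivors that probably make little enzyme, and the chemists might mistake that for poor turnover.

QF-VPR carries the same activator on a much better tolerated DNA-binding domain, so I will use it and put the enzyme under QUAS. Direct evidence for the difference is limited, and our enzyme could add its own burden. I will therefore titrate the driver at 1, 3, 7.5 and 15 pg, always with 25 pg of transposase mRNA, spreading roughly 100 embryos per dose over three clutches. Transposase-only and frameshifted-driver-plus-transposase groups will reveal harm from the delivery itself.

After tracking deaths and deformities to day five, I will choose a dose that gives healthy, fluorescent larvae with measurable enzyme activity. My egg estimate will be 120 divided by the usable fraction of those injected, with a reserve on top.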